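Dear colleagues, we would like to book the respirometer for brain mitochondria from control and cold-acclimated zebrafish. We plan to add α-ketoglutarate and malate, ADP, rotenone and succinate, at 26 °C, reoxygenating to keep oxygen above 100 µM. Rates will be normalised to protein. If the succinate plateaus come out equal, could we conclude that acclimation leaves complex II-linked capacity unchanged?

Thank you for the details. Oxygen depletion is the usual concern at the end of a long run, but your reoxygenation takes care of it. What we would question is reading one reaction in the company of everything that earlier reactions have made. A product that is never removed can bind to the catalyst and conceal its true capacity. Nickel-based glucose electrodes, for instance, under-read on reuse unless cleaned between scans, possibly because their own product stays on the surface.

For you, that product would be oxaloacetate, acting on complex II. Equal plateaus could then mean that both groups are inhibited, and a real acclimation effect would go unreported.

In mouse brain mitochondria, α-ketoglutarate and malate give much lower succinate rates than glutamate and malate, even with rotenone, and can mask a group difference. The probable explanation is that transamination removes oxaloacetate when glutamate is supplied, while α-ketoglutarate favours its formation. We can only suspect this in zebrafish, so please split each preparation between your mixture and 10 mM glutamate with 2 mM malate. Give both the same ADP, titrated rotenone and 10 mM succinate. Lower plateaus with α-ketoglutarate would show suppression. The groups may still match with glutamate, but you need that comparison before claiming similar capacity.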